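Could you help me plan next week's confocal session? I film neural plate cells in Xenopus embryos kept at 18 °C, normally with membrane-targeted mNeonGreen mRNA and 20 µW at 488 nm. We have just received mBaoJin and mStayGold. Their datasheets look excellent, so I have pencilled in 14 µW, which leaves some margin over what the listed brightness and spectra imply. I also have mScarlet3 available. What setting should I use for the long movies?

Hold off on 14 µW until you have measured both proteins in your frogs. A datasheet describes purified, working molecules, whereas an embryo's signal also depends on how much protein folds, matures and persists. Your margin may not help, since even a cautious discount can leave the power twofold too low.

In day-old zebrafish expressing codon-optimised membrane labels from mRNA, mStayGold is only about as bright as mNeonGreen at 488 nm. mBaoJin is dimmer, and StayGold-E138D gives about half the signal. What they offer is slower bleaching. That guidance comes from a single confocal system, and the order could change in Xenopus at 18 °C. Begin your pilot at 20 µW and be ready to go higher.

1. Build both candidates with the same membrane tag and codon optimisation as your mNeonGreen.
2. Mix each green mRNA with equally tagged mScarlet3 mRNA and inject at the one-cell stage. Red then reports how much each embryo received. About 40 pg of each suits zebrafish, so adapt the dose for frogs and hold it constant.
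3. At your filming stage and temperature, image three fields in each of about 20 embryos per construct without changing settings.
4. Subtract the laser-off background from each channel and divide mean green by mean red. Average each embryo's fields, then apply Kruskal–Wallis and Dunn's tests.
5. Divide each candidate's mean ratio by the mNeonGreen mean ratio to get B, taking B = 1 if you cannot distinguish them. Below saturation, use 20 µW/B. A B of 0.8, for example, would call for 25 µW.
6. Confirm that raw counts and cell outlines look as they normally do.
7. Take triplicate movies of several hundred frames at several powers, noting scanned area and power after the objective. Normalise each to its first frame, and compare fading between movies that began equally bright.

Choose the protein that lasts longest while giving the signal you need.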